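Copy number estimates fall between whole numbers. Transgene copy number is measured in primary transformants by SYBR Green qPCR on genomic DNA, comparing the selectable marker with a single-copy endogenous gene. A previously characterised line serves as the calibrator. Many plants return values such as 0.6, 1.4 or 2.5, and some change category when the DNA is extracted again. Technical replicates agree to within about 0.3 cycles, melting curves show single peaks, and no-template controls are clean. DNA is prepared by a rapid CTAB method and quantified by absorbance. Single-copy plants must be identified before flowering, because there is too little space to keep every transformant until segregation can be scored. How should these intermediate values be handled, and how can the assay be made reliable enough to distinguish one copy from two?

Treat intermediate values as unresolved and avoid rounding them. One versus two copies is only one cycle, so 0.3 cycles of scatter in both assays, plus calibrator error, can explain much of this. Changes on re-extraction also suggest inhibitors, while a reproducible 0.6 may indicate a chimera if plants came through tissue culture.

Run a fivefold dilution of several troublesome samples. If the estimate shifts, suspect inhibition or unequal efficiencies. Treat the DNA with RNase, column purify it and quantify by fluorescence, preparing the calibrator identically. Use 5 to 10 ng per reaction, pipetted in 4 to 5 µl, and aim for triplicates within 0.15 cycles. Confirm efficiencies of 90 to 110% and correct for them. Include the calibrator on every plate and check its zygosity, because a hemizygous single-copy plant reads 0.5 against a homozygous single-copy line.

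With one copy scaled to 1, provisionally keep plants reading about 0.7 to 1.3 in two independent extracts, discard those consistently above 1.7 and retest the rest only if you need more lines.

If the groups still overlap, send the shortlist for digital PCR, which separates one from two copies much more reliably, or use a Southern blot. Confirm segregation later in the keepers, remembering that it counts loci and will miss tandem copies.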